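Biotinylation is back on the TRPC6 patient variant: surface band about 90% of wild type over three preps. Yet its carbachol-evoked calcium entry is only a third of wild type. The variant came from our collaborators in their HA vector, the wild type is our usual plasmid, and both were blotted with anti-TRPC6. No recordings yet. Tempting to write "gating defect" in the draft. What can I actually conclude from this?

You can conclude that the HA-tagged variant reaches the surface in roughly the same amount as your wild type but supports less carbachol-evoked calcium entry. You can't yet call that a gating defect, or even attribute it to the mutation, because the tag and vector differ too. The tag could impair function, and stronger expression could hide inefficient trafficking.

First, sequence both plasmids in full and make the variant in your usual wild-type backbone. Getting your collaborators' matching HA wild type is just as good if it's quicker. Repeat both assays over at least three transfections, measuring surface relative to total TRPC6 on unsaturated blots, with a cytosolic protein to check for intracellular labelling. If you saved the inputs, you can get that ratio from your existing preps.

For calcium, include empty-vector cells and try 100 µM OAG, which bypasses the receptor. Carbachol also triggers store release and store-operated entry, so only part of its signal is TRPC6. If the deficit disappears with matched plasmids, it came from the construct. If it persists with carbachol but not OAG, look at receptor coupling. If both responses stay low, the channel itself is the likely problem.

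Then record whole-cell currents with ramps from -100 to +100 mV, using OAG or about 1 µM GSK1702934A. Smaller currents at matched surface levels establish reduced channel function, while normal currents would point towards altered calcium permeability or membrane potential effects in the imaging assay. To claim gating specifically, you need evidence of altered opening, ideally lower open probability with unchanged single-channel conductance.

For now, I'd write: "The HA-tagged variant supported approximately one third of the carbachol-evoked calcium entry seen with wild-type TRPC6 expressed from a different vector, despite similar surface abundance."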